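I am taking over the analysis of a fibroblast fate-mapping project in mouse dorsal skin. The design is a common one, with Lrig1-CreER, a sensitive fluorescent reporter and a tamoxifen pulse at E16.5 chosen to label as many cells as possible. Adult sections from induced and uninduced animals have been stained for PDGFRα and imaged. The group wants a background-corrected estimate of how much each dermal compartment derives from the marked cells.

The customary shortcut is to take reticular dermis as background, but after efficient induction that subtracts real lineage label. The narrow pattern, mostly dermal papilla and arrector pili, belongs to sparse induction. With high recombination I should anticipate papillary label, a heavily labelled dermal sheath, labelled reticular fibroblasts and scattered Sca1+ cells in otherwise largely negative fat. Whether this reflects weak Lrig1 expression at induction or subsequent mixing is unsettled.

My background estimate must therefore come from the same compartment in uninduced mice. I will first check how efficiently one litter recombined. Then, in skin matched for hair cycle stage, I will express reporter-positive PDGFRα+ cells as a share of all PDGFRα+ cells for every compartment and animal. Reticular dermis gets its own result, with sheath cells counted apart so that they do not inflate it. Animals with deep label stay in, and Sca1 staining will help identify those cells.

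The evidence for this distribution is modest and mostly from adults, so I will measure the reticular share without assuming a value.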